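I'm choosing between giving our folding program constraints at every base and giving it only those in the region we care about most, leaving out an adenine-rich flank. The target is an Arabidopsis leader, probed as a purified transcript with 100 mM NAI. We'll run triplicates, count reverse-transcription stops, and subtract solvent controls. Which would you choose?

Natural enzyme pauses often cause concern, but your solvent controls account for them. A subtler issue is trusting low values in a stretch dominated by one base. If the readout barely registers that base, flexible positions masquerade as paired ones. This can happen to adenine when TGIRT-III reads NAI adducts as mutations, and it would make a flank like yours look too structured.

That error requires a readout in which adenine is faint. You are counting stops, where NAI gives adenine a strong signal, so a quiet adenine carries its ordinary meaning of a constrained nucleotide.

Take the first option, since dropping the flank would waste good information. Subtract the background, normalize as usual, and supply constraints throughout, adenines included.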